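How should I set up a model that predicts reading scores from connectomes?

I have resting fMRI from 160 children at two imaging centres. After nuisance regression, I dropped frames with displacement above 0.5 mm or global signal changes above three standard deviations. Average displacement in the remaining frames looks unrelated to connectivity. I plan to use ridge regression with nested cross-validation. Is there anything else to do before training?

Best answer: Find out whether the connectomes encode how many frames each child lost. Your displacement average leaves out the biggest movements and does not count deletions. If poorer readers lose more frames, the model could predict reading from that artefact, and cross-validation would reward it.

Within each centre, correlate every edge with the number of dropped frames, the proportion kept and mean displacement. Permute each measure across children to get a null distribution of correlations. You want the observed and null densities to share over 95% of their area for all three.

If any misses, revisit nuisance regression, remove corrupted scans and extreme outliers, such as retention more than three interquartile ranges below the lower quartile, and retest. You can then consider removing the children with the lowest retention one by one, but needing many removals means the denoising should change.

Decide all this without looking at prediction accuracy, and report overlaps before and after. The cutoff is conventional and does not guarantee unbiased predictions, so also see whether yours track retention.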